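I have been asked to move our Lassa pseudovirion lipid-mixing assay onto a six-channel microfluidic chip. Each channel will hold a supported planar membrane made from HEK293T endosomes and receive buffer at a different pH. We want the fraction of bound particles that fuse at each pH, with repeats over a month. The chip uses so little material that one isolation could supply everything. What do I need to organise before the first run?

Each event on the camera comes from two steps: a labelled particle docks, and then its outer leaflet mixes with the membrane beneath it. The first can work without the second. Endosomes frozen at −80 °C make malformed membranes on which docking is normal and fusion is lost. My chip uses the same material, so a box of frozen aliquots would give me well-populated channels and no pH curve. I might even blame the particles. Nobody has established why freezing does this, but I don't need the mechanism to plan.

The limit on my supply is therefore age, however little volume I use. I will ask whoever does the isolation to put the tubes at 4 °C, and I will use them within two weeks. Activity falls by about a quarter over that time, so I must compare pH values within one day and preparation, with no blanket correction. Each run needs a look at membrane smoothness and an untreated acidic channel that demonstrably fuses. I am booking a second isolation for day fourteen.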